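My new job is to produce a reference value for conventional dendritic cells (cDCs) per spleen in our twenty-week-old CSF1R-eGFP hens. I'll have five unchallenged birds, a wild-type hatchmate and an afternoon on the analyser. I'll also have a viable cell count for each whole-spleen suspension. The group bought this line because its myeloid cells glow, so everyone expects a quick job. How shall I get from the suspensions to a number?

The natural first move is to circle the green cells and hunt for cDCs among them. That would give me too few. Some splenic cDCs in this line show little or no fluorescence, even though at this age they carry as much surface CSF1R as the green ones. Nobody knows why, and from inside a green gate I would never notice they were gone.

Could I just add back the missing share? It's about a fifth in three-week-old birds, but I can't carry that over to my hens. I need a definition of a cDC that leaves eGFP out, which costs only two stains.

First, I'll give the splenocytes 30 minutes on ice with 0.1 µg/ml anti-FLT3 (ROS-AV184) and 0.2 µg/ml XCL1-AF647 to pick up XCR1. After washing, I'll use goat anti-mouse IgG1-PE, diluted 1/2000, to reveal the FLT3 antibody. XCL1 can stick to dead cells that have no XCR1, so SYTOX Blue goes in before acquisition, with the 1 mM stock diluted 1/4000. I'll make fluorescence-minus-one tubes alongside to confirm my gates.

At the analyser, I'll trigger on scatter and make sure no eGFP threshold is set. Then comes the step that matters most: every live singlet goes onto the FLT3 versus XCR1 plot. My cDCs are the FLT3-high XCR1-positive cluster. I must insist on high FLT3, as some macrophage-like cells stain faintly for it.

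Only then will I open the eGFP channel, using the hatchmate to place the boundary, and count the positive and negative cDCs in each hen.

For the reference value, I'll add both fractions, divide by live singlets, and multiply by the viable cells recovered from that spleen. I'll report that total, with the percentage that is green beside it.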